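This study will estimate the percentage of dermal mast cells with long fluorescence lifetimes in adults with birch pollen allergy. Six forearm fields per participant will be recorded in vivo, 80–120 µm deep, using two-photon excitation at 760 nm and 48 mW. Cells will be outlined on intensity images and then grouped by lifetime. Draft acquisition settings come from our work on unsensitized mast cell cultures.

Final settings will be based on long-lifetime cells in skin. Contrary to their ranking in culture, we expect them to be about 2.5 to 2.7 times dimmer than short-lifetime cells, so the draft settings risk undercounting them. Evidence in allergic skin is limited, and a depth-matched pilot will check the ratio.

With power unchanged, exposure will be pilot duration multiplied by the ratio of required to observed binned photons in the dim group. Outlining thresholds must retain these cells. Settings will be revised if longer, lower-threshold rescans raise the long-lifetime percentage.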